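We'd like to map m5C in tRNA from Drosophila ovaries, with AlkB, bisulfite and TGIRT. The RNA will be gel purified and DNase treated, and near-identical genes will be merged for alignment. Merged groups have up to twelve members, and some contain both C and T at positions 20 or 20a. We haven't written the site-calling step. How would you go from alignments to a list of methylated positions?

Genomic DNA carryover is a common concern, though your purification and DNase step should deal with it. Pay more attention to the groups whose members disagree at the very position being scored.

Once different sources share a tally, anything that makes one resemble another is counted as real. A source that ought to give only negatives may then furnish the positives.

For you, those sources are the T-encoding genes. In zebrafish, a modified D-loop uridine, probably acp3U, resists AlkB and often appears as C after TGIRT. Whether your fly clusters do this needs checking, but if so, your list would gain false sites, and correcting for dilution would make them look stronger.

Build the caller on the premise that U-encoding members may add retained C. Make untreated and AlkB-only libraries from the same RNA, and flag every mixed C/T position among expressed members. Distinguish members by other positions, then measure how often the U versions read as C without bisulfite. If they can't be distinguished, look for AlkB-resistant mismatches in clusters with only U there. Accept a flagged site only when independently assigned C-encoding reads retain C, or retention clearly exceeds the U share multiplied by its error rate. Leave the other flagged sites off the list.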